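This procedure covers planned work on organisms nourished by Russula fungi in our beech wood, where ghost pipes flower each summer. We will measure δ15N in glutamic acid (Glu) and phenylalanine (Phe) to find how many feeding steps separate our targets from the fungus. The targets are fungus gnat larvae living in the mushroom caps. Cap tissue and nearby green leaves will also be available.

Use the standard trophic position (TP) calculation. It misleads for plants that live on fungi, whose Glu and Phe are both enriched over local autotrophs, so that subtraction erases the signal. These targets are animals, in which Glu rises with each feeding step while Phe changes little.

1. Collect larvae and undamaged tissue from the same caps, using several mushrooms. The actual food provides the appropriate baseline.
2. Let the larvae empty their guts, then rinse and dry them, so that undigested mushroom does not affect their values.
3. Analyse both materials against the same standards, and calculate D = δ15N(Glu) − δ15N(Phe) for each. Subtracting Phe corrects for variation in the nitrogen source.
4. Calculate TP(larva) − TP(fungus) = [D(larva) − D(fungus)]/7.6. The divisor is the conventional increase in D, in per mil, for one step.
5. Carry analytical error and variation among caps through the calculation, so that small differences are not overinterpreted.

Report the result as the number of trophic steps above the fungus.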